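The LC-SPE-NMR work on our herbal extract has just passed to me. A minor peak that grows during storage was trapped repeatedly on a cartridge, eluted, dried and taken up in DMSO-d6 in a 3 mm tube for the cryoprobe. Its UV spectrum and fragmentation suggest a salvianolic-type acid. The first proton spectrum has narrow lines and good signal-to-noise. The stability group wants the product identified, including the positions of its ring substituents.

A sensitive probe does not guarantee that I see every proton. With these compounds, an aromatic or oxymethine resonance can spread into the baseline and leave the others untouched. A trisubstituted ring would then look tetrasubstituted, and I might report a storage reaction that never happened. I will treat the present count as a floor and work in this order.

1. I need a high-resolution formula, so that I can calculate missing H = formula H − observed C–H − exchangeable H. I must not invent hydroxyls to close the gap.

2. I will integrate against a sharp one-proton peak and pair up the couplings. A doublet of doublets near 8 and 2 Hz needs a meta partner, visible or otherwise. If the assignments already satisfy the formula, I can skip the extra runs. If both proton and carbon counts are about half those expected, I will consider symmetry.

3. Otherwise, I will add D2O to the same tube, reacquire and recount. This matters most. A few microlitres is the starting amount, and I will begin at the low end for this narrow tube. Exchangeable signals will drop away, but I am hunting for peaks that were not there before, even low, broad ones.

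4. If carbons or correlations are lacking, I will record HSQC and HMBC near 328 K, after checking the probe's temperature limit, and extract carbon shifts from the cross-peaks. Their absence at room temperature cannot rule out a C–H group.

5. If broadening persists, I will trap more material for methanol-d4 or acetone-d6 and keep whichever conditions reveal the most.

6. Only then will I assign the rings and connect them by HMBC, turning to NOESY where an ether gives no correlation. Every atom and coupling must be accounted for.

This approach rests on a handful of related acids, and the suggested cause, intermediate-rate exchange, is untested. I will save the spectra from each stage to see what actually changes in my sample.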